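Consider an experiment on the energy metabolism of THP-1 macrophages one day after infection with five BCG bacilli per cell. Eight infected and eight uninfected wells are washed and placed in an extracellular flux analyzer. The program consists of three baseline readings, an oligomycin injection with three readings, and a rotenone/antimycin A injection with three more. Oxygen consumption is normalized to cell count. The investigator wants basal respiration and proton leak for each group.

Before subtracting a final rate as background, consider what the cells received beforehand. In heavily infected macrophages, FCCP followed by rotenone/antimycin A can elevate that rate, making basal respiration and leak falsely low or negative. Such protocols call for matched wells without the uncoupler.

This program contains no FCCP. Each well therefore provides a suitable background of its own, and the ordinary calculation applies with no additional wells.

1. Take the lowest rate after rotenone/antimycin A as the well's non-mitochondrial consumption.
2. Subtract it from the third baseline reading to obtain basal respiration.
3. Subtract it from the lowest rate after oligomycin to obtain proton leak.
4. Average each parameter within each group, and compare the groups across independent experiments.

Infected wells may show a higher background than controls, because infection itself can increase non-mitochondrial oxygen use. Subtracting well by well already accounts for this. As in any run, inspect the traces and confirm that leak is no less than zero and no greater than basal respiration, then report the values as calculated.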